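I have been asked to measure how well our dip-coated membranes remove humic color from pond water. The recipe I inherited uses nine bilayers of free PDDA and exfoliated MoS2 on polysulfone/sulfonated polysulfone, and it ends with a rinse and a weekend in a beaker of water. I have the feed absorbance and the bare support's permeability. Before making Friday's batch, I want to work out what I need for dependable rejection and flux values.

That beaker worries me. A coating that has never dried can peel underwater, and I might mistake the resulting leak for poor selectivity. I will give the rinsed membranes 10 minutes at 60 °C before soaking them, without letting the support dry out and lose its permeability. With free PDDA, I should budget for losing a bit under half the flow, although a nanosheet polycation would roughly halve that penalty. The adhesion benefit has only been judged by eye, so I will soak an undried piece too and compare them for bare patches.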